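Dear student,

A plate feeding test is meant to show whether bacteria need a receptor to take iron from the protein transferrin. With barely enough chelator to suppress background growth, mutants lacking that receptor can thrive, probably because some iron comes loose and another transporter collects it.

Yeast researchers meet something similar when they delete a mitochondrial division gene to ask whether division keeps protein aggregates out of buds. The mitochondria fuse into nets that gather the aggregates anyway, and retention can even improve. In both cases, a substitute conceals the loss. Keep that in mind for your experiment.

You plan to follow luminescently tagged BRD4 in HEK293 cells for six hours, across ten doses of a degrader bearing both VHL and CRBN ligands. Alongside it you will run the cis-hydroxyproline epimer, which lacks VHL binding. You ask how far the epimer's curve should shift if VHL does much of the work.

You are silencing one of two routes and watching only their combined product, so the survivor can cover the deficit. CRBN is your second transporter. The yeast offer the closer match, because there the intervention itself creates the compensation. Inverting one stereocentre can apparently raise a compound's intracellular exposure, giving CRBN more degrader to work with. The evidence for this is thin, and your pair may differ.

So I can't promise any shift. The epimer could equal or outperform the parent even with VHL contributing heavily, and you might discard a useful arm.

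Keep the molecule constant and run the parent in matched wild-type and VHL-knockout cells, comparing potency and maximal degradation rate. Then measure CRBN tracer displacement for both compounds, live and lysed, at times spanning your assay. Divide each live IC50 by its lysed value. If the lysed values agree, a smaller ratio for the epimer suggests greater exposure.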